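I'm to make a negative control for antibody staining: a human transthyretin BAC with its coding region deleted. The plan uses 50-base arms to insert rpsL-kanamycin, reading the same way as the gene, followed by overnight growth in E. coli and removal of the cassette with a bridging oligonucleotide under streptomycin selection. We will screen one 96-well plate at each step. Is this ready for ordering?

The finished deletion contains no insert, so it is easy to pass over how the temporary one sits. Yet every stage of a construction must survive in the host, and a part can affect that survival even if it is due to be removed the next week.

My first stage is the same as for a reporter replacement: this cassette in place of the transthyretin coding region. In the gene's direction, that gives no stable intermediate, whereas the opposite direction is recoverable. Why is unknown. As written, I should expect nothing usable from my plate, and I might waste time blaming the competent cells.

So I'll reverse the cassette before ordering. My forward primer will be the 50 sense-strand bases before the start codon, followed by the reverse complement of the cassette's last 24 bases. My reverse primer will be the reverse complement of the 50 bases after the stop, followed by the cassette's first 24, at its promoter end. I'll pair the junction primers to match, retransform a verified clone, and confirm its digest and streptomycin sensitivity after regrowth before making the deletion.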